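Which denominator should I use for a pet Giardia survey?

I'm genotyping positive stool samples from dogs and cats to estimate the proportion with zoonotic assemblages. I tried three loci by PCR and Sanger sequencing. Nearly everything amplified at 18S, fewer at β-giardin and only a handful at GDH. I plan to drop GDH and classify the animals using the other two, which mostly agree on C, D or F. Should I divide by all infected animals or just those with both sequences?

Best answer: Divide by all the infected animals you tested and call the result a minimum. The bigger issue is your numerator, so please keep GDH.

Genotyping assays have different preferences when assemblages occur together. B often goes unseen by both 18S and β-giardin, and a poorly yielding GDH assay may be your only view of it. Inspecting peaks won't rescue you, since many mixtures appear only when loci are compared.

Retry the failures, consider triose-phosphate isomerase or assemblage-specific PCRs, and use three categories:

- "Yes" means that any locus convincingly gave A or B, even if two others disagreed.
- "No" means that assays capable of finding both in mixtures succeeded and detected neither.
- "Undetermined" covers the rest, including matching C, D or F sequences with a failed GDH.

Publish the undetermined count beside your percentage.

Support for this pattern is modest, so examine your own primers. Within each host species, divide each assay's B detections by the samples showing B in any assay, then do likewise for A. This flatters sensitivity because infections missed everywhere go uncounted. Prepared DNA mixtures are a more direct test.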